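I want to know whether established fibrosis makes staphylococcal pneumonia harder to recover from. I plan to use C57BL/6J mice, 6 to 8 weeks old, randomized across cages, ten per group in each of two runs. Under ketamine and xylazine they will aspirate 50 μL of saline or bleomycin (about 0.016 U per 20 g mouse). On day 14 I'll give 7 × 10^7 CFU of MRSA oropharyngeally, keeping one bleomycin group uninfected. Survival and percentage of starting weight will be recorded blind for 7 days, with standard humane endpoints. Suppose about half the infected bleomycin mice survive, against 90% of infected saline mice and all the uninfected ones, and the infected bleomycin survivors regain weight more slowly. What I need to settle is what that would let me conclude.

That result would support the conclusion that mice with established bleomycin lung fibrosis are more likely to die from MRSA pneumonia, and that the survivors recover more slowly.

The main alternative is that bleomycin was making the mice ill enough to die anyway, since days 14 to 21 fall within the period when it can cause deaths. The uninfected bleomycin group answers this. To explain a fall in survival from 90% to 50%, bleomycin alone would have to kill roughly four in ten mice during that week, and it killed none. Infection alone killed only one in ten, so the combination is much worse than the separate effects would predict.

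The numbers are adequate for an effect this large. Across both runs, survival would be about 10 of 20 against 18 of 20, giving a p value of roughly 0.01 to 0.02 by Fisher's exact test. The full analysis should use a log-rank test stratified by run, count humane endpoints as deaths, and show each run. Randomization across cages and blind recording make cage effects and biased endpoint decisions unlikely explanations.

Weight should be expressed relative to the day of infection, with the uninfected bleomycin curve alongside. Later weights come only from survivors, but losing the sickest mice will tend to flatter the infected bleomycin group. Slower regain despite that selection strengthens the reading.

Day 14 is a standard time for established fibrosis in this model, although some inflammation remains, so the finding applies to the bleomycin-fibrotic lung as a whole. Survival and weight answer the question about recovery. Lung bacterial counts and measures of lung injury would be the next step toward learning whether these mice clear the bacteria poorly or tolerate the same burden less well.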